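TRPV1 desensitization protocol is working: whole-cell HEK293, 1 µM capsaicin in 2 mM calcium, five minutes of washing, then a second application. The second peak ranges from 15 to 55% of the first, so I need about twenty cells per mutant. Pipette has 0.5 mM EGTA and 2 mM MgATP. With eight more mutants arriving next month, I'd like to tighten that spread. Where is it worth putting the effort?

Put the effort into making calcium entry during the first application consistent. With only 0.5 mM EGTA, cells with large currents overwhelm the buffer and desensitize more, so expression level is the likeliest source of your spread. Before changing anything, plot your existing peak ratios against first-response charge per picofarad, series resistance and time since break-in. Whichever correlates best tells you where to start.

If it's charge, use less DNA or weaker induction, pick similarly dim cells, and set an acceptance window in advance, perhaps 1 to 3 nA at -60 mV. Fix the first application at, say, 30 seconds with automated valves and a constant outlet position. Keep the EGTA as it is, since stronger buffering suppresses the process you're measuring.

If it's access or timing, start every cell at the same time after break-in, around three minutes, keep series resistance below 10 MΩ, and compensate 70 to 80%. Voltage error clips the larger first peak and inflates the ratio. Use fresh ATP aliquots kept on ice, because recovery depends on ATP and PIP2 resynthesis. Perforated patch is the fallback if washout remains a problem, though it costs throughput.

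I'd also finish each recording with 10 to 30 µM capsaicin. Desensitization lowers capsaicin sensitivity, putting 1 µM on the steep part of the curve, where small shifts produce large differences. The final pulse helps separate reduced sensitivity from lost maximal current. Check each mutant's EC50 too, since 1 µM may not be an equivalent stimulus for all eight, and rinse the lines with ethanol and then water afterward because capsaicin sticks to tubing.

Try the revised protocol on about ten wild-type cells before the mutants arrive, then interleave wild type on every recording day. Include first-response charge density as a covariate so that poor expression doesn't masquerade as reduced desensitization. Cutting the standard deviation by 30% would halve the number of cells you need.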